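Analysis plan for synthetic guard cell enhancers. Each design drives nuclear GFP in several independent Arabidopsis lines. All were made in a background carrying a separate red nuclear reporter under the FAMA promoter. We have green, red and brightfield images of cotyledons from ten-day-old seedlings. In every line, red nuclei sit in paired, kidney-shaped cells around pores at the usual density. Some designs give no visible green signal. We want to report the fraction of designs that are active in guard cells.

Designs will be scored directly from the existing images. Absent GFP would be hard to interpret if a line might lack guard cells or have switched them to another fate. Here the separate FAMA reporter and normal stomatal anatomy establish their presence and identity in every line, so additional marker staining is unnecessary.

We will segment guard cell nuclei in the red channel and measure background-corrected GFP within them. The detection threshold will be set from the parental strain imaged with identical settings. Measurements will be summarized by seedling and then by line, so that nuclei from one plant are not treated as independent replicates.

A design will be called active when guard cell GFP exceeds the threshold in at least two independent lines. Designs below the threshold in all lines will be described as having no detectable activity in cotyledon guard cells at ten days. Those with only one expressing line will be listed as unconfirmed, because insertion position can affect expression.

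The reported fraction will be active designs divided by all designs tested, accompanied by line and seedling counts.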